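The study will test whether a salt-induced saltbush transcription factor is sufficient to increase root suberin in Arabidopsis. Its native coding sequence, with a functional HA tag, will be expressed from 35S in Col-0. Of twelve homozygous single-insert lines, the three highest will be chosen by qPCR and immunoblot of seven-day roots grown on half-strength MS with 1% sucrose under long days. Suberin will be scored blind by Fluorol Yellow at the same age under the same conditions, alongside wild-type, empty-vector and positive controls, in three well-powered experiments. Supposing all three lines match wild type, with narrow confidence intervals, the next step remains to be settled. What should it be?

A precise match to wild type in three independent lines would exclude a useful effect under the conditions tested. The value of further work depends on whether those conditions gave the protein a fair opportunity to act.

Failed expression is a poor explanation, since transcript and protein will have been confirmed in roots of the same age on the same medium, and the tag is functional. Whole-root blots do not prove expression in the endodermis, but 35S is broadly active in young roots, and a strong suberin activator would probably also produce ectopic staining. Screening more lines or changing promoter therefore offers little. An insensitive assay is similarly unlikely, provided the positive control responds, because seven-day roots retain unsuberised and patchy zones into which deposition can extend.

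Missing saltbush partners or divergent promoter sequences could leave the factor inactive in Arabidopsis. That remains possible, although the suberin pathway and its regulators are widely conserved, and it would be expensive to investigate first.

The more accessible gap is that the factor normally accumulates in a salt-stressed root, whereas these seedlings experience no salt. The 35S promoter replaces transcriptional induction but supplies none of the accompanying signalling. Stress-responsive factors often need phosphorylation, release from a membrane or relief of an inhibitory domain, and a native coding sequence retains all such controls. A strong immunoblot band could thus represent abundant but idle protein, and the existing lines can test this within weeks.

The next step should be to score the same three lines, wild type and empty vector with and without a moderate salt treatment, asking whether salt raises suberin more in the transgenics. Because salt itself induces suberin, the dose should leave the wild-type response well below its maximum. A larger response would indicate stress-dependent activity, while another null would justify closing the Arabidopsis work. Rescue is plausible but far from assured, and either way the conclusion stands that expression alone was insufficient in unstressed seedlings.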